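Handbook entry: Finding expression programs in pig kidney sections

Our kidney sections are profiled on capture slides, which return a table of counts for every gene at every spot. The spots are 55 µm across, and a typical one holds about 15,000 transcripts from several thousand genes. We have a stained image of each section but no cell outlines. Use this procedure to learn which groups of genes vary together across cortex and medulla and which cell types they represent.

Each spot already holds thousands of transcripts, so a cell type's genes can visibly vary together. Independent component analysis (ICA) tends to return single genes when a panel of a few hundred genes is divided among sparse, cell-sized bins. These spots are far from that condition, so analyze them as delivered, without pooling.

1. Remove off-tissue and nearly empty spots, because they contribute mostly noise.
2. Normalize with sctransform, so that total counts do not dominate.
3. Run FastICA with about 100 components, because extras can be merged while too few leave signals combined.
4. Flip each component to make its most extreme weight positive, since signs are arbitrary. Keep those with kurtosis above 3, which selects heavy-tailed signals.
5. List genes whose loadings lie at least three standard deviations from the component's mean. Read them alongside its map to identify the source.
6. Merge duplicates and discard artifacts, uninterpretable components and those confined to a few spots, so that they cannot distort clustering.
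7. Cluster on the remainder, but read cell types from component weights, because each spot covers several cells.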